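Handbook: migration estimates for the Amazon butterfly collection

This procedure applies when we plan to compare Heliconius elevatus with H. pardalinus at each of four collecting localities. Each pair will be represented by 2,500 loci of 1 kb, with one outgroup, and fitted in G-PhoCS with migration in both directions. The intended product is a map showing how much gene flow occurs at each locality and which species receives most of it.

Never draw an arrow on the map from one run. In these species, runs on identical input contradict each other on amount and direction once Nm, the effective number of migrants per generation, is above about 1.

1. Start three runs per locality, each with its own seed. Hold the data and settings constant so that any disagreement reflects the runs themselves.
2. Record the burn-in, chain length and migration prior. Run length or the prior may cause the instability, as may a shortage of information in nearly panmictic populations. None of these explanations is proven.
3. Convert every run on its own, using Nm(A to B) = M(A to B) × θ(B) / 4. M is the mutation-scaled migration rate, and θ(B) is the mutation-scaled size of the recipient. For example, M = 400 and θ(B) = 0.04 give Nm = 4. Pooling the runs first would conceal their differences.
4. Compare both directions across the three runs. This is the decisive step, because an asymmetry that changes with the seed is not a finding.
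5. Accept matching estimates below about 1, with arrows and credible intervals. The instability does not affect low migration, although the boundary is approximate.
6. For matching estimates above that level, simulate one-way and symmetric migration with data and settings like the locality's. Draw an arrow only if the former is recovered and the latter yields no false asymmetry, since agreement alone does not demonstrate accuracy.
7. Corroborate high exchange with near-zero FST, f4 tests, ancestry tracts or site-frequency-spectrum models, which do not rely on these chains.
8. If the map needs one value per locality, use the highest Nm and caption it "maximum across three runs", so that readers do not take it for a best estimate.
9. Join every remaining high-migration pair with a plain line, marked "Nm > 1, precise amount and direction unresolved".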